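An immunologist would naturally assume that T cells able to kill a tumour will multiply on meeting it. Yet some kill without measurably dividing, possibly because tumour cells supply too little of the further stimulation that division needs. A proliferation screen therefore discards useful receptors.

Enzymologists face something similar when testing amino acid activation by isotope exchange. Label enters ATP only when the reaction runs backwards, and a functional enzyme can give no signal, probably because it barely reverses. Both tests demand something beyond the activity being sought.

**Worked case**

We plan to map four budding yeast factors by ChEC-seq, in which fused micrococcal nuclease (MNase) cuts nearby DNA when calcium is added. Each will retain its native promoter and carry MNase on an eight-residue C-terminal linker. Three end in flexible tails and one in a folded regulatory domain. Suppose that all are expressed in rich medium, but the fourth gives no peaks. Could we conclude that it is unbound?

Here too, the signal asks for more than the activity, so a true positive can go unrecorded. Binding corresponds to killing or activation, while delivery of MNase to DNA corresponds to division or reversal. A folded domain may hold the terminus beyond a short linker's reach, making a bound factor seem absent. The conclusion would be premature.

Shortening the linker from about 33 residues to eight can abolish cleavage, probably for this reason, and need not sharpen cuts or expose orientation. Rebuild the shared cassette with about 33 mostly hydrophilic residues, keeping 3×FLAG between factor and MNase. Seek directionality by tagging the terminus closest to DNA. Call sites and orientation at about 30 seconds, and accept late peaks with poor motifs only after independent validation.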